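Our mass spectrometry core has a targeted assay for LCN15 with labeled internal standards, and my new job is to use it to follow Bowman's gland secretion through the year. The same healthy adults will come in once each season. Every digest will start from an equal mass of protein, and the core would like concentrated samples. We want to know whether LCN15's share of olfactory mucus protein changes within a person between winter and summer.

The usual choice would be an endoscopically placed cleft sponge, but seeing where a sponge sits doesn't tell me whose secretions it absorbs. The olfactory lining is scattered deep in a narrow space, and much of that plentiful protein is probably respiratory. With equal protein in every digest, the LCN15 fraction is what counts, and internal standards can't correct for collecting the wrong mucus.

A small head-down lavage should make that fraction around ten times larger, presumably because saline pools in the cleft. I'll accept a far more dilute sample for that gain.

At every visit, I'll have the participant kneel face down with their forehead resting on the floor. I'll put 1 mL of saline, warmed to 37°C, into one nostril and time one minute. They will then stand while I catch the runoff. The tube goes straight into liquid nitrogen and then to −80°C. Nobody should switch to a seated rinse or add extra saline, since I can't assume those sample the same place.

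Afterward I'll collect respiratory mucus on a sponge left in the nostril for ten minutes. I'll measure total protein in both specimens and ask the core to set the input with a dilution series. Then I need two calculations.

Normalized LCN15 = LCN15 concentration ÷ total protein concentration.

Enrichment = normalized LCN15 in lavage ÷ normalized LCN15 in respiratory mucus.

The first removes saline dilution, and the second checks the source. If enrichment is poor, I'll look at posture before blaming the season. I'll also record ages, since older participants may start lower.

Support for this is slim and comes from antibody assays of one protein. Before adding other targets, I'll try lavage and a cleft sponge on opposite sides and keep whichever enriches better. Anyone unable to kneel can give sponge samples, which I'll analyze separately.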